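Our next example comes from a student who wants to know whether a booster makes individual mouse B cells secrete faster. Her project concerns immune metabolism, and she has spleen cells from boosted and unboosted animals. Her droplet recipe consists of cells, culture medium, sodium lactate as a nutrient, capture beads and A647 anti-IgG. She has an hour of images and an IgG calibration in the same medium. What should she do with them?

Some of you heard B cells, lactate and A647, and thought of disappearing fluorescence. Remember what that requires. Live cells have to be enclosed with the enzymatic mix used to detect lactate. In that combination, a sizable share of them can destroy the dye, and their secretion can no longer be read.

Now look at her recipe. The lactate is simply food. She has added no detection enzymes, so this is an ordinary droplet immunoassay, and she can analyze it in the ordinary way.

She selects droplets holding exactly one cell and divides bead fluorescence by droplet fluorescence in every frame. Her calibration turns those ratios into concentrations. The rise in concentration per unit time, multiplied by droplet volume, gives each cell's secretion rate, provided she stays within the working range of the curve. Empty droplets tell her how small a rise she can detect.

She then summarizes the rates and the proportion of secreting cells for each animal, and compares boosted with unboosted mice. The data she already has will answer her question.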